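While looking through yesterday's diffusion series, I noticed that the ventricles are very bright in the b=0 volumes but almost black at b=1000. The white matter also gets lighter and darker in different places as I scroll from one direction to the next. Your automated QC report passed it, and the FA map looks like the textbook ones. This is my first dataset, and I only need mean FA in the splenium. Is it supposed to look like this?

Yes, that is exactly how it should look. The b=0 volumes are essentially T2-weighted images, so cerebrospinal fluid is bright. Water in the ventricles diffuses freely, and at b=1000 only about 5% of its signal remains, which is why they turn almost black.

The changing white matter is the effect you are trying to measure. Water moves more easily along axons than across them, so a tract looks darker when the diffusion gradient runs along it and brighter when the gradient runs across it. The middle of the splenium runs left to right, so it should be darkest in volumes with a roughly left to right gradient. Artifacts look different, typically whole slices going dark or the head jumping between volumes. With QC passed and a normal FA map, you can go ahead.

For the measurement, use the FA map fitted after motion and eddy current correction. If you have only a few participants, draw a small region in the center of the splenium on the midsagittal slice and one slice on either side, using the same rule for everyone. For a larger group, register the FA maps to a template and use the splenium label from the JHU ICBM-DTI-81 atlas, checking the overlay in each person. In FSL, fslstats FA.nii.gz -k splenium_mask.nii.gz -M then gives you the mean.

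Keep the mask about one voxel inside the edge of the structure, because including neighboring fluid pulls FA down. Those bright b=0 images are handy for checking this. In a healthy adult, expect roughly 0.7 to 0.85 for a central region and somewhat less for the full atlas label. If you get something much lower, look at the mask placement first.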